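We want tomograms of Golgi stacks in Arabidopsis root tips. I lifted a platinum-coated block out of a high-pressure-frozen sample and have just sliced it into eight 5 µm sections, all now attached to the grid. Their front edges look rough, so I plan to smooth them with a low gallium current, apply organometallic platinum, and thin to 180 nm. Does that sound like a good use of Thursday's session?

Cap the section tops before you polish. Slicing left them bare, and even a gentle beam probably transfers their roughness into the face, giving a gappy coating and curtains.

Deposit organometallic platinum for about 20 seconds with the grid perpendicular to the injector. Turn the grid perpendicular to the beam and polish the faces through that cap, for which 1 nA suffices. Then coat the faces for about 60 seconds at the 10° milling angle and thin.

The evidence is qualitative and other labs' results are mixed, so check one lamella by cryo-TEM for continuous platinum.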